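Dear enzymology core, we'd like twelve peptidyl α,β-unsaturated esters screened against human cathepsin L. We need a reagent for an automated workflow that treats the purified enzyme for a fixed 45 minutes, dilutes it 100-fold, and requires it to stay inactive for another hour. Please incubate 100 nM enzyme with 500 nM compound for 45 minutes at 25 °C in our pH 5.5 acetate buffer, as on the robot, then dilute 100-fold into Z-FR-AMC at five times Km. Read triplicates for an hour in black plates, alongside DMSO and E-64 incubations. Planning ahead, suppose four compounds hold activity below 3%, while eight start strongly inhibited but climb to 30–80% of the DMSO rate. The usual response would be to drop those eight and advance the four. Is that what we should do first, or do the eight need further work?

During the incubation, each compound has a fivefold excess over enzyme and can bind, react with the catalytic cysteine, or be lost. Loss could occur through addition of any reducing thiol in the buffer, cleavage by the protease or adsorption to plastic. Slow covalent chemistry could likewise leave much of the enzyme only reversibly occupied. These possibilities might justify longer incubations in a study of mechanism, but the workflow fixes the time, and the assay reproduces its conditions. A compound that fails for these reasons would also fail on the robot.

Dilution leaves 1 nM enzyme and at most 5 nM compound. Strong initial inhibition followed by rising activity is then most simply explained by release of inhibitor. Whether it leaves a noncovalent complex or a reversible adduct does not affect the decision, since either breaks the requirement to stay inactive for an hour.

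Released inhibitor could rebind, and substrate at five times Km weakens that competition sixfold, so the assay could be harsher than a workflow without substrate. Yet on a simple competitive equilibrium estimate, 30% activity with substrate corresponds to about 7% without it, and 80% corresponds to 40%. Even the best of the eight would remain inferior to four compounds that stay below 3% despite the competition.

At the readout, quenching by 5 nM compound is implausible, and general enzyme decay would show in the DMSO wells, so neither explains the four successes. E-64 supplies the reference for full inactivation. The uninhibited enzyme could consume enough substrate to slow within the hour, which would inflate late percentages if rates were compared at matching times. Using the initial linear DMSO slope as the reference avoids that risk without another experiment. The four might be very slowly reversible rather than irreversible, but they have met the required duration either way, and selectivity is not at issue with purified enzyme.

The usual response is therefore right, with high confidence. With rates referred to the initial DMSO slope, the eight should be dropped without further work and the four advanced.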